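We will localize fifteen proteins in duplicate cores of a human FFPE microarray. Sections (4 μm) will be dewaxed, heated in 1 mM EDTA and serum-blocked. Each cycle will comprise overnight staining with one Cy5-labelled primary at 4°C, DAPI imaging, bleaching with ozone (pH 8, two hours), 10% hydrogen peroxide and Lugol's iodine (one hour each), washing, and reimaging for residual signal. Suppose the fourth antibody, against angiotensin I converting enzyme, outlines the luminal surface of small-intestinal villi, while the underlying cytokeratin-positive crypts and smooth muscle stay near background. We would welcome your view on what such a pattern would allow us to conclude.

I start with what the tissue has endured by the fourth antibody: three bleaching rounds, or twelve hours of oxidation. Ten percent peroxide is roughly 3 M, vastly exceeding the oxidizable residues in a 4 μm section, so some epitopes could certainly be damaged. But that would mainly weaken staining. To create this pattern, oxidation would have to erase crypt and muscle epitopes while sparing those on villi tens to hundreds of micrometres away, or generate a new binding site just at the brush border. Both are unlikely in a thin, evenly exposed section, especially as ACE is known to be abundant on mature villous enterocytes.

Next I wonder about leftover signal. Carryover would need to be nearly as bright as the new staining, and the images taken after bleaching test that directly. If cytokeratin came earlier, the dark crypts are further evidence that bleaching worked. Those images also account for autofluorescence. Nonspecific sticking at tissue edges is possible, but it should also outline the cut margins of the core, which is easy to check.

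I would conclude that ACE immunoreactivity is concentrated at the villous brush border, as expected, and that its epitope remains detectable after three cycles. The crypts are present but, like the muscle, contain little detectable ACE. I wouldn't claim complete absence, since a directly labelled primary can miss low levels, or assume that the remaining eleven epitopes will survive equally well. Staining ACE first on an adjacent section would measure any loss if you want to compare intensities, but the localization stands.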